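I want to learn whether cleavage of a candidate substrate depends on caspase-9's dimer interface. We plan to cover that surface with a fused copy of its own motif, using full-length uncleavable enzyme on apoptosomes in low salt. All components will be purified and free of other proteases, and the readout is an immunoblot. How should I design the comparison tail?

Cleavage by a downstream caspase would normally be my first concern, but your purified system excludes it.

The harder part is making something truly inactive when it sits right beside its target. Small disabling changes leave a remainder, which abundance can magnify. Bacterial geneticists meet this when an uninduced gene on a multicopy plasmid leaks enough enzyme to restore a mutant's polysaccharide production.

For you, the linker supplies the abundance. The tempting control carries a substitution that abolishes dimerization, but in a dimer that change damages both partners, whereas your tail would face an intact surface. Under your conditions, such a tail can inhibit completely, probably through residual binding. Your substrate would survive with either tail, and you would dismiss real interface dependence as fusion damage. Don't count on the uncleavable enzyme's stronger dimerization to dislodge the tail, since it may hold a mimic of its partner more tightly too.

Use a scrambled tail. Keep the motif's composition and the same six-residue linker, but move the key contacts out of register. Compare unfused, native-tail and scrambled proteins at equal concentrations in your actual apoptosome reaction. If the scramble inhibits, try a second scramble and the linker alone. Conclude that cleavage needs this surface when the native tail blocks it and the scramble matches unfused enzyme.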